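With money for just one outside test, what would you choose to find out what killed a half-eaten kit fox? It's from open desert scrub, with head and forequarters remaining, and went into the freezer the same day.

I'd choose predator DNA from saliva in the bite wounds, sent to a wildlife genetics lab for mitochondrial species identification. Coyote is the likeliest killer, with bobcat next, and same-day freezing gives you a fair chance of usable DNA. Tell the lab it's a kit fox, so they use an assay that won't be swamped by the victim's own DNA.

The catch is that saliva can come from a scavenger, so sample the killing bite, which is probably on the head, neck or chest you still have. Thaw the remains in a specimen fridge, and wear gloves and a mask, with rabies vaccination for whoever cuts. Before skinning, part the fur and swab each puncture and the matted hair around it, using a lightly moistened sterile swab followed by a dry one. Air-dry them in separate paper envelopes. Check inside the mouth too, photographing and saving any feathers, since a fox may bite an attacking eagle.

Then skin the head and forequarters yourself and photograph the inside. Submit the swabs from punctures with real bleeding into the underlying tissue, as opposed to diffuse thaw staining. Measure the spacing of paired punctures as a free cross-check, and keep everything else frozen.

If you find no wounds that bled, spend the money on a necropsy at a veterinary diagnostic lab instead, since DNA would only tell you who ate it. The same goes for extensive fractures suggesting a vehicle, or talon wounds suggesting an eagle. If feathers in the mouth are your only lead, have those identified instead. They could be from a meal, but eagle feathers would tentatively point to the killer.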